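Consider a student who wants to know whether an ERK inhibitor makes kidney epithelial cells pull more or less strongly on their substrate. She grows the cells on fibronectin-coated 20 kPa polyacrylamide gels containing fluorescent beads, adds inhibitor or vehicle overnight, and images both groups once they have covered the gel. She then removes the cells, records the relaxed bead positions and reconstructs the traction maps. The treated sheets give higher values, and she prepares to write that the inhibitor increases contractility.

The traction of untreated epithelium can fall steeply as the last gaps close, possibly to about a third of its value at 80% coverage. Treated cells that hold a steady intermediate level will appear weaker than controls before closure and stronger afterward. Matching coverage therefore gives an answer for that coverage alone.

The student should run vehicle and inhibitor together at both 80% and full coverage, adjusting seeding to keep culture time and exposure equal. Two or three gels per condition in at least three independent experiments make a reasonable start. Nearly closed fields must stay separate from closed ones.

From the traction components she calculates T = sqrt(mean(tx² + ty²)) over cell-covered area, averaging by gel and then by experiment. She finds E = ln(T_treated / T_control) at each coverage and estimates E_confluent − E_subconfluent with a confidence interval across experiments.

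Plotting absolute traction against coverage shows which group changes. If only controls fall, treated cells lack the confluence-associated drop, which does not establish increased contractility. Evidence for such reversals is narrow, so she must test her own line.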